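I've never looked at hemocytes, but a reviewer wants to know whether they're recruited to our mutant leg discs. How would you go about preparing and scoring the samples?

I'd label mutant and control leg discs with a hemocyte marker and count the attached cells per disc, blind to genotype. If you have time for crosses, HmlΔ-DsRed or srpHemo-mCherry is easier to score, independent of GAL4 and needs fewer washes. Anti-NimC1 (P1) labels plasmatocytes and avoids new crosses, but some common stocks lack the epitope, so test your backgrounds. Anti-Hemese is a broader alternative.

1. Collect wandering third instar larvae from uncrowded vials, matching by developmental stage if the mutants are delayed. Aim for 15 to 20 larvae per genotype across three independent collections.
2. Invert the anterior halves in PBS, leaving the discs attached to the carcass. Handle them gently.
3. Fix in 4% formaldehyde for 30 minutes, then give three or four gently rotating 10-minute washes in PBS with 0.1% Tween-20. Loosely stuck hemocytes obscure recruitment in unwashed discs, while rough washing strips recruited cells too. This may not hold for your discs, so first compare zero to five washes and your full staining protocol, ideally with a reporter. Choose a protocol that leaves control counts low and consistent while a positive control, such as discs with induced cell death, retains cells.
4. For antibodies, block in 5% serum with 0.1% Triton. Incubate in primary overnight at 4°C and secondary for two hours at room temperature, counting every wash and agitated incubation. Add DAPI and phalloidin, and process the genotypes side by side.
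5. Remove the discs at mounting, using the same leg pair throughout, and add a spacer under the coverslip. Keep some eye discs as a staining control, since they normally carry hemocytes.
6. Take confocal stacks through the whole disc, including both surfaces, at 1 to 2 µm steps with identical settings.
7. Count marker-positive cells with a nucleus that touch the disc, deciding beforehand whether to include the stalk. Report wash-resistant hemocytes both per disc and per area, with one value per larva, and state your wash conditions. For clones, compare density over mutant and neighbouring tissue.

Low counts in controls are expected, so the positive control makes a negative result more convincing. If the mutants have more, bleed a few larvae and count circulating hemocytes, since a general increase could mimic recruitment. Adding cleaved Dcp-1 will show whether they gather near dying cells. Fixed images demonstrate accumulation, so I'd use that word in your reply to the reviewer.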